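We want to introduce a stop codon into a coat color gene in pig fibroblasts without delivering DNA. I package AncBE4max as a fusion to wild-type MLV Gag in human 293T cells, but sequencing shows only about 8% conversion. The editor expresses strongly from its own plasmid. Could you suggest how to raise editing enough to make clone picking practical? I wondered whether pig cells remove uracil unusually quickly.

Test editor supply before investigating pig repair. Native Gag codons can limit the entire fusion, however well the editor expresses alone. Resynthesize that Gag segment with human codons, since your human producers translate it. Preserve its amino acids, the remaining fusion and the helper. Prepare both versions in parallel, measure editor per unit of p30 capsid by ELISA, and compare editing at equal particle doses. Loading could roughly double, but the benefit in pig cells needs your own check. If cargo improves and editing does not, repair becomes one reasonable suspect.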